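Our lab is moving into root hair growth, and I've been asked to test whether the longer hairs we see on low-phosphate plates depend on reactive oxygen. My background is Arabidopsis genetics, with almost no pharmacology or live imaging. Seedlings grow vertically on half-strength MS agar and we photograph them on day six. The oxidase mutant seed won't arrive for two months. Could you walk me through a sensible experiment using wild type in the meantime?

Transfer seedlings onto normal and low-phosphate plates, each with or without DPI (diphenyleneiodonium), which inhibits the NADPH oxidases. Germinate on your usual medium and transfer on day four, so the drug can't affect germination.

Start with 0, 0.1, 0.3, 1 and 3 µM DPI. Add it from a DMSO stock to agar cooled to about 50°C, keeping DMSO at 0.1% throughout. Use three fresh plates of ten seedlings per condition, and one agar batch, since agar contributes phosphate.

Mark each root tip at transfer and photograph on day six, waiting another day if the phosphate response is weak. Measure about 20 mature hairs per root in Fiji, only on new growth, and average by root, with plates as replicates. Record primary root growth too.

Hairs need ROS to grow at all, so abolishing them tells you little. Look for a dose that shrinks the low-phosphate fold increase while largely sparing control hairs and root growth, and test the phosphate by drug interaction as you would epistasis.

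DPI inhibits other flavoproteins, so back it up with a peroxide scavenger such as potassium iodide, using potassium chloride as the control. Nitroblue tetrazolium staining also gives a rough view of superoxide without live imaging.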